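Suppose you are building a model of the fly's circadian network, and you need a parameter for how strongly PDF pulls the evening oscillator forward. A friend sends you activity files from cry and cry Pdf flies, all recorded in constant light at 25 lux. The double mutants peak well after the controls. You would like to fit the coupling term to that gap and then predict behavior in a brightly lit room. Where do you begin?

You begin by asking for more recordings, because that parameter could have the wrong sign for your room. These animals still have eyes. With both CRY and PDF gone, turning up the light can change a lag of several hours into a lead, while flies missing only CRY stay put.

So ask for roughly 30, 300 and 1,000 lux, thirty or so flies per genotype at each, with everything else matched, and ask for a repeat series. Fit a cosine to each fly on day two, while it still has a rhythm. Take circular means of the peaks and subtract control from mutant. Add twelve, reduce modulo twenty-four, and subtract twelve. Now bootstrap the flies. Does the gap change with brightness? If so, your model needs light as an input.

Use the full nine-day records to check rhythmicity and period, because the mutants' faster rhythm contributes drift. And call your output activity phase. To call it oscillator phase, you would need PER measurements in the clock neurons, and those may not follow behavior.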